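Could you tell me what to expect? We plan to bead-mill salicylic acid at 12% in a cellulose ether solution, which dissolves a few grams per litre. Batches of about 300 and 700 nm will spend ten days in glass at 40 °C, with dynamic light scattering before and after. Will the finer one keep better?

It may only seem to. One figure will represent all your particles, and such figures can hide changes confined to one part. Early bacterial growth, for instance, can look normal under an additive that disturbs a later metabolic phase.

Your overlooked part could be a few large crystals, making stability look too good. Concentrated azelaic acid can grow needles despite acceptable Z-average, polydispersity and zeta potential. Fine, warm batches are most at risk, probably because small crystals dissolve more readily.

For your compound this is a suspicion, so check before ranking. Examine undiluted, redispersed samples at 200× and 500×, fresh and after storage, and reject any batch with needles over 2 µm, whatever the scattering says.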